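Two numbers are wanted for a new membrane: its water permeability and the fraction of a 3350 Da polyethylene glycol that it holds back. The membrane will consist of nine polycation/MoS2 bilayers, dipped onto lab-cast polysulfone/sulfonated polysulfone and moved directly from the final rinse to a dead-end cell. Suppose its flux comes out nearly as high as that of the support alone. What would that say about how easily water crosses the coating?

Start with where the permeate comes from. If a fraction f of the area is bare, the measured permeability is approximately

L = (1 − f)Lc + fLs,

where Lc belongs to coated areas and Ls to exposed support. Rejection is weighted by flow:

R = [(1 − f)LcRc + fLsRs]/L.

Since bare support passes more water and retains less solute, increasing f raises L and lowers R. High flux therefore cannot distinguish a permeable coating from an incomplete one.

Setting f to zero is unsafe here, because never-dried MoS2 multilayers on this support can partly peel off in water. Brief drying largely prevents that. It also lowers permeability, by about 20% when the polycation is reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), called PrGO, and about 40% with the free polymer. Ls falls as well, so the reference needs identical drying.

Accordingly, build with PrGO and dry coated and bare coupons at 60 °C for 10 minutes, short of fully dehydrating the support. Immerse them, look for detached film, precompress at 60 psi, and measure L and R together at 40 psi.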